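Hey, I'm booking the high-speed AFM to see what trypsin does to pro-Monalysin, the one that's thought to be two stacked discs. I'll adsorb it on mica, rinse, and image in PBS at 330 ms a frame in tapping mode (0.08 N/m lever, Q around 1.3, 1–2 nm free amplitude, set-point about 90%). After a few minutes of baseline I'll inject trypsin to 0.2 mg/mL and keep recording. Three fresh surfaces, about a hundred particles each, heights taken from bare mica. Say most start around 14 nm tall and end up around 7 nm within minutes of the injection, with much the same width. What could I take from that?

You could take that as good evidence that trypsin converts the double disc into single discs. Halving the height while keeping the width is what you'd expect if the upper disc leaves and the lower one stays on the mica. General digestion would tend to give ragged, shrinking particles with a spread of heights.

I did wonder about the tip knocking the top disc off. Your settings imply an average force of roughly 10–30 pN, though, which is gentle for protein imaging. The baseline also gives you several hundred frames under that same force, so particles that stay tall throughout and then drop after injection on three surfaces point to trypsin.

I'd show height histograms before and after, a few single-particle traces to see whether the drop is one step, and the fraction still tall against time for each surface. Report the half-time as applying on mica at 0.2 mg/mL trypsin. The result would support the stacked-disc model, with cleavage releasing the contact between the discs.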